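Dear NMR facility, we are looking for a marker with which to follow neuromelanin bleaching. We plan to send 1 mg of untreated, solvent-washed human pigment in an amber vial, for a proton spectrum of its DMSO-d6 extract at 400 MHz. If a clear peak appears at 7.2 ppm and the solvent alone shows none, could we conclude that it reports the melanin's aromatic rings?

Dear colleague,

You would be inferring that something is part of a solid because the two arrive in one sample. Whenever a measurement can't distinguish incorporated from resting material, it overcounts the former. Biofilm imaging suffers from this: bacteria that have simply settled are stained and counted as attached, unless a brisk flush carries them off first.

Your pellet can likewise bring passengers that pure solvent will never reveal. Only about 50 µg of your milligram will dissolve, so even traces stand out. You could end up mistaking the loss of a contaminant for bleaching.

So no, you couldn't. The 7.2 ppm peak in a first extract comes from loosely associated material and disappears after two or three extractions. The melanic part itself has too few protons to be seen effectively.

We suggest stirring very slowly in 0.7 mL for 48 hours, which suffices without sonication. We would spin, keep the pellet, and give the supernatant about 8,000 scans with WATERGATE water suppression. We would make assignments only after two or three further extractions of that pellet, plus a diffusion spectrum to flag anything outrunning the dolichol signal at 5.1 ppm.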